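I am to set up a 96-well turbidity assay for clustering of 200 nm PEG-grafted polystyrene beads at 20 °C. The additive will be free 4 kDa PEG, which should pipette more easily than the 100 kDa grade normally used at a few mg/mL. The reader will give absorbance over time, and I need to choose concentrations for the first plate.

A plate topping out at 10 mg/mL could stay entirely dispersed. Chains this short appear to need far more mass than 100 kDa PEG, perhaps 40–50 times as much, whichever instrument is watching. I'll mix a 300 mg/mL stock into the wells to give 15, 40, 80 and 150 mg/mL, beside polymer-free wells and 100 kDa PEG at 1, 3 and 6 mg/mL. I'll back up absorbance with microscopy and sediment checks for up to two weeks. If only the long chains work, I'll try up to 300 mg/mL from a stronger stock.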